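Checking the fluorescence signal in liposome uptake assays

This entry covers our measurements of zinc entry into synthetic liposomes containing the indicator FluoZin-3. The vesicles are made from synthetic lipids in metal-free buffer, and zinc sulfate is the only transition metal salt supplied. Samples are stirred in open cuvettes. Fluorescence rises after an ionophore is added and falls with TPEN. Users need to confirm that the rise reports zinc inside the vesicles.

Use the ordinary TPEN quench and zinc add-back. That pairing is ambiguous in oxygenated cells, where TPEN also strips bound Cu(I) by trapping it as Cu(II), and zinc loading blocks both kinds of metal removal. These vesicles have no copper pool, since zinc is the only transition metal supplied. No copper-selective chelator is needed.

1. Record a baseline before adding zinc, so that background fluorescence can be subtracted.

2. Add zinc sulfate and wait for a stable reading. Any immediate jump reveals indicator outside the vesicles or leaky membranes.

3. Add the ionophore and record to a plateau. This further rise measures entry.

4. Add TPEN in excess of total zinc. It crosses the membrane and takes zinc from the indicator, so the signal should return to about baseline.

5. Add zinc in excess of the TPEN. Recovery shows that the indicator still works and that the quench came from metal removal.

If the signal falls and recovers as described, correct for dilution and report the ionophore-dependent rise as zinc uptake.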